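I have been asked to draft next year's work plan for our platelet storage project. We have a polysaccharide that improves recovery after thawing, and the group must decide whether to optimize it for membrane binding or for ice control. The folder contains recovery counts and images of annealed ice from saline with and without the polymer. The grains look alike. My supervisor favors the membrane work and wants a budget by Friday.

Dropping ice control would rest the whole budget on images that contain no platelets. An additive can be inactive in saline yet inhibit recrystallization once cells are present, so I need one experiment first.

I will prepare saline, polymer, washed platelets, and polymer plus platelets, using the protective dose and matching both cell groups to our storage density. For at least three independent preparations, I will drop 6 μL from 1.5 m onto a −78 °C slide and anneal for 20 minutes at −8 °C. Averaging the ten largest grains per field under polarized light gives G.

The decision turns on G(polymer + platelets)/G(platelets). If it is clearly below both one and G(polymer)/G(saline), and a sucrose sandwich assay agrees, ice control stays in the budget. If the combination is inactive too, prioritizing membranes is much easier to defend.

The precedent is limited to one polymer with red cells, so platelets may show nothing. Smaller grains would not prove the cause of protection either. Friday's budget will make the allocation conditional on this test.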